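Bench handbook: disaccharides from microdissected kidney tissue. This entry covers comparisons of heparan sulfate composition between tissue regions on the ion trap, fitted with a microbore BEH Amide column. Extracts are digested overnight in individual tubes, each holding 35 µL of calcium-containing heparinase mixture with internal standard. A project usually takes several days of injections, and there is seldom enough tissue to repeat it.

Apply these steps equally to extracts, standards and blanks.

1. Total the calcium and magnesium from buffer and tissue, because EDTA must exceed them.
2. The next morning, pipette in 5 µL of 20 mM EDTA to reach 2.5 mM. **Do this even though heating follows.** Its job is column protection. Without it, even dilute calcium digests reportedly spoil BEH Amide separation quickly, letting isomers merge and read high. Earlier addition would deprive the heparinases of calcium.
3. Cap the tubes and hold at 95 °C for 10 minutes to inactivate the enzymes, then pellet debris at 3,400 × g for 5 minutes.
4. Remove remaining protein with 30 kDa regenerated cellulose. Avoid polyethersulfone and polypropylene filters, which may release PEG-like polymers. Ultrafiltration cannot replace step 2, as free calcium passes through.
5. Combine equal volumes of filtrate and acetonitrile in glass inserts to suit HILIC loading.
6. Log a pooled control's isomer resolution throughout, and validate for kidney. Support for step 2 is informal, and its dose is unoptimized.
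7. Assess suppression with and without EDTA on a spare column. If it is substantial, divert the EDTA window to waste.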